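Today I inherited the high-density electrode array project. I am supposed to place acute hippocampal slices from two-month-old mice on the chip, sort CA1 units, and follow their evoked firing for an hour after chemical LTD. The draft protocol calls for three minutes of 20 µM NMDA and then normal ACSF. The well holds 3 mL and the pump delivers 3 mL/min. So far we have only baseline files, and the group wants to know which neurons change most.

I should work out when the exposure really ends. The remaining fraction is exp(−flow × time/volume), so 95% clearance takes three more minutes, and probably longer inside the tissue. With only washout, some neurons this age can depolarize and never recover. On my array they would fall silent and look like the strongest responders. Removing them could bias the sample too.

I will add a primed line of 100 µM APV, timed to arrive as NMDA delivery finishes, and run it for five minutes before restoring ACSF. That should cut off receptor activation without losing LTD. All my solutions will contain 1.3 mM magnesium and 1 mm-scale slices will not clear any faster for it, so the chase remains essential. I will also include 1 mM sodium ascorbate throughout for cell health.

I need APV-only slices to gauge drift, and I cannot interpret NMDA receptor responses until the blocker clears. I have no measured failure rate to rely on, so I will count vanished units in both groups and patch a few cells to confirm repolarization and depression.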